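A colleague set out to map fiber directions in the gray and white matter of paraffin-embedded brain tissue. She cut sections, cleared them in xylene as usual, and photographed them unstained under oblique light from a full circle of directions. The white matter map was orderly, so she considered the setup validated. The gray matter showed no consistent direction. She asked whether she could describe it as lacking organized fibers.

That conclusion does not follow, because her preparation alone can produce this pattern. Scattering requires differences in refractive index, and xylene-dewaxed tissue is nearly transparent. White matter still gives enough signal, so it cannot serve as a control for gray matter sensitivity. Staining these slides would offer only a partial rescue.

She should cut new sections at about 5 µm, dry them below the wax's melting point, and scan them with the paraffin still present. They will be much brighter, so she must choose a new exposure and keep it fixed around the circle. After correcting each frame with a blurred, normalized diffuser image from the matching angle, she can take the midpoint of each pair of roughly opposite intensity peaks, modulo 180°, as an orientation.

The advantage of wax in gray matter has only slim, largely qualitative support. She should therefore confirm that coherent directions repeat in neighboring sections, then dewax one and rescan it. Any orientations that vanish at that point implicate the preparation.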